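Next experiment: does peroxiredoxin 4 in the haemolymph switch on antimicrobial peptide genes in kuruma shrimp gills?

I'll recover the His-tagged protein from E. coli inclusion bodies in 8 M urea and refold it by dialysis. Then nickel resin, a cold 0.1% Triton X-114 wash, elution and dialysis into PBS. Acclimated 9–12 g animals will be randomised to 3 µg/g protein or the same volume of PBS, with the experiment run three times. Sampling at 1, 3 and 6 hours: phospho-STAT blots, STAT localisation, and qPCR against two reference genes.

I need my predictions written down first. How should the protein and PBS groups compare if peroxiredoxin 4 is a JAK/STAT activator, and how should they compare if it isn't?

Imagine we get a clean result and it later proves wrong. Where would that have happened? Injection wounds the animal, but the PBS group shares that, and a short His-tag is an unlikely immune stimulus. What PBS can't reveal is bacterial material travelling with the protein.

Let's size that up. Each shrimp gets about 30 µg of protein. We have isolated inclusion bodies, bound the protein to nickel and washed with cold Triton X-114, which typically removes most endotoxin. At a rough residual of 10–100 endotoxin units per milligram, we would inject 0.03–0.3 ng, whereas deliberate shrimp challenges generally use micrograms. Peptidoglycan is less specifically removed by the detergent, but it is mostly insoluble and should be lost during clarification and washing. Contamination would need to be far worse than expected to drive a strong response. An endotoxin assay and a mock purification from empty-vector cells would check this cheaply.

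We could also get a false negative if dialysis gives us soluble but misfolded protein. Peroxiredoxins often refold adequately, so I wouldn't expect this, but peroxidase activity and a non-reducing gel would make a flat result more convincing.

So we can write down the straightforward predictions. If peroxiredoxin 4 activates JAK/STAT, the protein group should show more phospho-STAT and more nuclear STAT than time-matched PBS animals, probably by 1–3 hours, followed by higher STAT-dependent antimicrobial peptide transcripts at roughly 3–6 hours. If it doesn't, the groups should match on both STAT readouts, perhaps sharing a small injection response, and their transcripts should match too unless another pathway, such as Toll or IMD, is engaged. A positive result would support activation, and STAT or Domeless knockdown would then test whether the gene induction depends on that pathway.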